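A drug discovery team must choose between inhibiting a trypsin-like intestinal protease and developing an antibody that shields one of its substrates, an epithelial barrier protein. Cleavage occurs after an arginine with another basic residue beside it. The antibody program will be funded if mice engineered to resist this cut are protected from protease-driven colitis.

The funding decision is sound only if the engineered protein still works. Removing both basic residues risks a null-like gut, which could sink a good antibody target. Convert just the mapped arginine to glutamine, adding changes only if tissue cleavage stays substantial. Normal levels, location and dimer formation cannot certify the allele, and precedent is limited to one protein. Before deciding, benchmark disease-free homozygotes against wild type and both knockouts for survival, histology and permeability. Discard an allele that copies substrate loss. If it copies protease loss, complete shielding may itself be harmful.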